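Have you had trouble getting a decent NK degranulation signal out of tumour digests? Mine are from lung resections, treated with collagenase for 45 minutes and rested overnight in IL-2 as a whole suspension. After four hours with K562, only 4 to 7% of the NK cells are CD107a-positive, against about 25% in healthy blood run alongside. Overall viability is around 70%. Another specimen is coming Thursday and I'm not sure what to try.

Weak degranulation is well described in lung tumour NK cells, so much of that gap may be real. However, your blood control has skipped both the digestion and a night among tumour, myeloid and dying cells, and I'd test those on Thursday.

My first change would be to clean up before resting, since the whole suspension can suppress NK cells and compete for contact with K562. Include DNase I at about 50 to 100 micrograms per ml in the digest, then use a density gradient or CD45 enrichment, followed by negative NK selection if numbers allow. Compare that with your usual suspension at the same IL-2 dose. Match the actual NK to K562 ratio across samples, around 1:1, because total counts can mislead.

Next, put healthy PBMCs through the same collagenase and rest. If their response falls, shorten digestion to 20 to 30 minutes or use a low-protease preparation. Ask for uninvolved lung too, since even normal lung NK cells tend to respond less than those in blood.

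Give each preparation a no-target well and a PMA/ionomycin well. Add anti-CD107a at the start and monensin after an hour, and gate on live CD45-positive, CD3-negative, CD56-positive cells. CD45 matters because some lung tumours express CD56. Check viability within that gate, as the overall 70% says little about the NK cells.

If enrichment rescues the response, the surrounding cells were the problem. If K562 responses stay low while PMA works and digested blood is fine, you probably have real hyporesponsiveness, and I'd try overnight IL-15 at 10 ng per ml as a separate rescue arm. Poor PMA responses too suggest damage or deeper dysfunction. If tissue is scarce, prioritise enriched versus whole suspension, since the blood control costs you none.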